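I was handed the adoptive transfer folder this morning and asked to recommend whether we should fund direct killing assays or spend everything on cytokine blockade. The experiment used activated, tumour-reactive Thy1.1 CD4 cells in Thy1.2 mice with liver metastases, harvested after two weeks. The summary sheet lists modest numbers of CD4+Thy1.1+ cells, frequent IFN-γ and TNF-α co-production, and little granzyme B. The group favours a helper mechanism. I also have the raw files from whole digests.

My recommendation depends on whether that sheet represents all the donors. By two weeks, many could be CD4-negative, and those would tend to be the better killers and poorer cytokine co-producers. Requiring CD4 could have created this helper-like picture.

I will regate live singlets on Thy1.1, using tumour-bearing mice without transfer for background, and split by CD4 last. Unstimulated tubes will give me the negative fraction, f, without any CD4 loss from restimulation. I also need to check TCRβ and exclude other lineages.

The true count is the CD4-positive count divided by (1 − f). Overall granzyme frequency is (1 − f) times the positive subset's frequency plus f times the negative subset's, and likewise for cytokines.

If a substantial granzyme-rich subset appears, I will propose sorting both subsets and testing them against MHC-II-positive targets bearing cognate or irrelevant peptide. Even good killing would not prove they are needed for tumour control. The precedent is narrow, so f may prove negligible here, in which case the sheet stands.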